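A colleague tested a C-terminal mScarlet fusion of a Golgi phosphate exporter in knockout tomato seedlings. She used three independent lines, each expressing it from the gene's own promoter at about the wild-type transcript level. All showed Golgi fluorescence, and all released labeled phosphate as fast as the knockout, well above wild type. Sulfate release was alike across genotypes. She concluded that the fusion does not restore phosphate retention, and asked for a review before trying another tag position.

Her reading is sound. High efflux in a complemented line is ambiguous when the transporter is strongly overproduced, because a small amount can reach the plasma membrane and probably release solute there. An active protein can then resemble a null. Her lines, however, use the gene's own promoter and have wild-type transcript levels. There is no overexpression to explain the result, so the ordinary comparison with wild type and knockout applies.

The remaining observations support her. Fluorescence shows that the fusion is made and reaches the Golgi. Agreement among independent lines makes an insertion-site effect unlikely, and normal sulfate release argues against damaged tissue. She has no need to hunt for faint surface signal or set up an overexpression experiment before moving on.

She should proceed as planned.

1. Build the alternative fusion with the same promoter, along with an untagged version. The untagged construct will show whether the tag is responsible.

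2. Introduce each into the knockout, keep at least two independent lines, and check transcript against wild type as before.

3. Grow them alongside wild type, the knockout and one existing mScarlet line, so that all seedlings share the same age and phosphate supply.

4. Give tracer for roughly two hours, rinse in cold solution, and transfer to medium with unlabeled phosphate. Sample the medium over time and count the tissue at the end.

5. Divide released counts by the sum of released and tissue counts, and compare each line with both controls.

If the new fusion brings efflux back to the wild-type value, she can adopt it. If only the untagged protein does so, both tags interfere, and a different linker or smaller tag is worth trying. If neither does, she should recheck the coding sequence and whether the knockout's phenotype really comes from this gene. The present fusion can be recorded as failing to complement efflux.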